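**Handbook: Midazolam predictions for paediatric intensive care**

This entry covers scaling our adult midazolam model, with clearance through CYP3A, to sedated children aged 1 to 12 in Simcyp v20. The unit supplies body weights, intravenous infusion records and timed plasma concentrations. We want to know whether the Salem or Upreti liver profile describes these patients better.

Compare the two liver profiles directly, keeping the other defaults.

1. Confirm the route. Switching profiles in v20 also switches intestinal CYP3A4 ontogeny, which confounds comparisons for oral drugs with heavy gut metabolism. Infused midazolam bypasses gut first pass, so separate gut runs are unnecessary.
2. Run each profile and calculate predicted/observed clearance, since clearance governs exposure here.
3. Prefer ratios near one with no age trend. Labs disagree about which profile performs best, so check the choice against the unit's own patients.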